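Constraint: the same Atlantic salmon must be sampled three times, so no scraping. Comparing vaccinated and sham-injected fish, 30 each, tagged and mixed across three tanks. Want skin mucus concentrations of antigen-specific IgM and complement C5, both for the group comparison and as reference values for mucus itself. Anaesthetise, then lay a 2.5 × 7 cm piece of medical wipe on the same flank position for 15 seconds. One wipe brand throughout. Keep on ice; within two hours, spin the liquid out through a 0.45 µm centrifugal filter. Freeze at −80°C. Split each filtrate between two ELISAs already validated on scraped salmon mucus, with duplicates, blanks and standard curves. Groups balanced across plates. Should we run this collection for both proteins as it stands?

The collection must support two claims: a difference between groups, and concentrations representative of mucus itself. Mixing tagged fish across tanks and balancing plates prevents tank and plate effects from being confounded with vaccination. A fixed position and contact time standardise sampling, while ice and prompt processing limit degradation. Any effect of repeated wiping is shared by both groups.

The filter pores are roughly ten times wider than IgM and wider still relative to C5, so free protein should not be sieved out. However, the ELISAs were validated on scraped mucus, whereas this sample is only the liquid that enters a wipe, leaves it again and passes a membrane. Proteins can adsorb to fibres or membrane, or stay behind with mucin gel and cells. A 17.5 cm² wipe presents a large fibre surface to a small volume, so losses could be substantial for a scarce protein. They could also differ between IgM and C5, meaning that good recovery of one would not establish recovery of the other.

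The planned controls cannot reveal this, because duplicates, blanks and standard curves all enter after collection. Using one brand makes a loss more consistent without removing it. A constant fractional loss would preserve group ratios but bias the reference values, while saturable binding could also distort the comparison or push low samples below quantification. Recovery is unmeasured, so this risk remains.

The ban on scraping applies to the study fish, leaving spare fish available for a test. Mucus scraped from several, including vaccinated fish with measurable specific IgM, can be divided between the validated preparation and the complete wipe, holding and filter procedure, then frozen and assayed together at low and high concentrations.

The collection should therefore not start as it stands. Run this paired recovery check first, and adopt the wipe for each protein only if recovery is adequate and consistent across the range. If either protein fails, change the absorbent or filter and retest before sampling the study fish.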